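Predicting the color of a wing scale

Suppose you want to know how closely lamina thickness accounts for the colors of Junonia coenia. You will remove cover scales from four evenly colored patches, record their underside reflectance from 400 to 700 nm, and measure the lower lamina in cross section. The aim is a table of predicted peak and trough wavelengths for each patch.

Compare each patch's mean spectrum with an ideal film modeled from its sections before trusting the table. In these scales, measured features can lie roughly 60 nm redder than predicted, making fitted thickness about 20 nm greater than sectioned thickness. Laboratories differ on this, so check yours, and verify both instruments with a known film. The cause is unsettled, and calibration cannot identify the true thickness. If differences are small and scatter around zero, leave the model alone. If they run one way, try fitting your own offset, and keep it only if it improves predictions for patches excluded from the fit.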